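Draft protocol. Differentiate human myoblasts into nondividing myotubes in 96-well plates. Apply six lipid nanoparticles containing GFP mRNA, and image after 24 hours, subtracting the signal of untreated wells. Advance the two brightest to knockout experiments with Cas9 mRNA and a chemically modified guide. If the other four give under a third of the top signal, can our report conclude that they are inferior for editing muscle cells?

Comments. Myotube autofluorescence is already dealt with by the untreated wells. My concern is that candidates are eliminated on one task and then pronounced poor at another. When success depends on the pairing of a carrier with its freight, scores obtained with a single kind of freight cannot separate a weak carrier from a poor pairing.

These four would be judged on a short reporter transcript without ever carrying the long Cas9 transcript and its guide. The report might thus steer readers away from the best editor of the six.

In human neurons, cargo dependence can overturn a GFP advantage larger than your threefold cutoff, probably through how the RNAs are enclosed, protected or released. I can only suspect the same in myotubes, but the supposed result would establish lower GFP expression and no more. Compare editing before excluding anything for dimness:

1. Use the images to confirm delivery and flag toxicity, and retain varied lipid compositions.
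2. Load each retained formulation with Cas9 mRNA and the same guide, 1:1 by mass.
3. Treat at least three wells per formulation at each of two doses. The neuronal starting dose, 125 ng total RNA in 100 µL, can be the upper one, adjusted for tolerance.
4. Sequence all wells on the same day, at about two weeks if the myotubes stay healthy, and compare mean indel fractions and viability.
5. Repeat with fresh particles and another differentiation, and call a formulation inferior only if its deficit exceeds batch variation.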